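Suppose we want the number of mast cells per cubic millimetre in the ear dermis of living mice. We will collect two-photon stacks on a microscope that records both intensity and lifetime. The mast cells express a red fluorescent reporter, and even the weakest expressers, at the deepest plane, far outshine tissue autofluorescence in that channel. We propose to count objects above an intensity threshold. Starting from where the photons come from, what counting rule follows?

Write the expected photon count for a cell-sized region as N = R + A + B, where R comes from the reporter, A from the cell's own fluorophores and B from background. A cell is found when N exceeds a threshold T.

With no label, R is zero, and detection requires A > T − B. Anything correlated with A can then influence which cells are counted. That is the concern in living human dermis at 760 nm, where presumed mast cells with short lifetimes are about 2.5 times brighter than those with long lifetimes, the reverse of unsensitized cultures. The long-lifetime group may be undercounted there.

In these mice, however, R greatly exceeds A + B for even the weakest cell. It follows that N is approximately R in mast cells and only A + B elsewhere. With T in the wide gap between those levels, a severalfold change in A, in either direction, carries no cell across it. Intrinsic brightness drops out of the decision, and the ordinary procedure follows.

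1. Acquire stacks in the reporter channel at a safe power, with planes close enough that each cell appears in several.
2. Place T between the tissue signal and the reporter-positive population.
3. Join neighbouring above-threshold voxels in three dimensions, so that each cell is counted once.
4. Remove specks too small to be cells, and split touching cells.
5. Count cells that cross the boundary on only one of each pair of opposite faces.
6. Calculate the dermal volume V as field area times the dermal thickness imaged. For n cells, the density is n/V. If V is in cubic micrometres, multiply the density by 10⁹ to get cells per cubic millimetre.
7. Average the fields within each mouse before summarizing across animals.

No step depends on autofluorescence lifetime or brightness. Threshold on the reporter and count as proposed.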